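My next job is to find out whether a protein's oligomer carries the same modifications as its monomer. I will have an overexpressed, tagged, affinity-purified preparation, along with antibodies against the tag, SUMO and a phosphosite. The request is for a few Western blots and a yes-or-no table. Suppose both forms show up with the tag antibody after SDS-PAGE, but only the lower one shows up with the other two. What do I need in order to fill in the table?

I should purify the oligomer band, break it down to monomers, and probe those before writing "no" anywhere in its row.

It is tempting to assume that SDS exposes everything. Yet the SDS-resistant dimer of fly Fused is blank for SUMO and pS482 while carrying both, and oligomers of mouse Ulk3 conceal SUMO too. My usual controls would miss this. The tag vouches for transfer and the monomer vouches for the antibodies, but neither tests access to these epitopes in the oligomer. Even another phospho-antibody could falsely reassure me, since pT158/S159 is detectable on intact Fused dimer. I can't assume that an unrelated protein behaves like those two kinases, so I need a direct comparison.

First, I'll run the preparation on an SDS gel and slice out the oligomer, going by the ladder. I must do this before dissociation, or the monomers I release will land on top of the modified monomers already there.

Next, I'll electroelute the slice, concentrate the protein, and put it in 2× SDS loading buffer at −18°C for 4 to 8 days. That recipe works for Fused and is only my opening attempt for this protein. I'll allow the full wait, as a five-minute boil doesn't seem to separate the Fused dimer.

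Then I'll run equal portions of isolated oligomer side by side, one intact and one treated, and probe for the tag and each modification. I need the tag to show oligomer in the first lane and monomer in the second. Without that, the table entry stays "unknown."

Finally, I'll normalize each modification signal to the tag. If it rises in the released monomers, the intact band was understating it. If well-loaded released monomers stay blank while the positive control works, I can write "not detected."

I'll book the electroeluter and ask for enough time to include the incubation.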